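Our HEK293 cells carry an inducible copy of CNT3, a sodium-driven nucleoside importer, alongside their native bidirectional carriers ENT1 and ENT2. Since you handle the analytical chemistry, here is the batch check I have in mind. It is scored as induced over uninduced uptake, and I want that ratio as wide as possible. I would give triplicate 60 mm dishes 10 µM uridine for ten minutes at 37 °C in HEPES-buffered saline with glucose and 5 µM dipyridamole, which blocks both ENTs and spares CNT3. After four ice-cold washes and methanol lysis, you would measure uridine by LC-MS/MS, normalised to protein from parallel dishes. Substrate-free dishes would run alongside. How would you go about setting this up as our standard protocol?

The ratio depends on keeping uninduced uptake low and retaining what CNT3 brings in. Does dipyridamole serve both aims? The ENTs run in both directions, so blocking them closes an exit in the control cells as well as an entrance. Those cells contain their own uridine, which the mass spectrometer also counts, and any leaky CNT3 expression would import more. Their signal could therefore fall or rise, and even a small absolute rise would matter in a denominator.

I cannot settle the direction by argument. What has been found experimentally is that dipyridamole tends to lift uninduced uridine disproportionately, cutting the ratio by about half despite a larger induced signal. Retention is only the suspected cause. The ENT1-selective inhibitor NBMPR leaves controls low, as does omitting inhibition altogether.

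My starting protocol would be yours with 50 nM NBMPR replacing dipyridamole. On the first batch, run induced and uninduced triplicates with each inhibitor and with neither, and let the measured ratios decide. Give every condition its own substrate-free dishes. I expect NBMPR to beat dipyridamole, although the evidence is narrow enough that your cells should confirm it.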